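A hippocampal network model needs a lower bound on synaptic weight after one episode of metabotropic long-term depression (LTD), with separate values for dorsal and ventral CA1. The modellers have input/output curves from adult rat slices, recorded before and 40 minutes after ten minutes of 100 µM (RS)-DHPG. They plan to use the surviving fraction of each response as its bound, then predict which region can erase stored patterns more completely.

Obtain recordings at about 1 mM, with a dorsal check at 3 mM, before setting either bound. The reason follows from how the response arises.

Fibre volley amplitude reflects the axons recruited, so the gradient g of field EPSP slope against volley amplitude measures synaptic strength. Fractional depression is then D = 1 − g_after / g_before.

At concentration C, depression follows D = M × C^h / (EC50^h + C^h), where M is the maximum and h is the Hill slope. The model needs 1 − M, which 1 − D approaches only when C greatly exceeds the EC50.

That EC50 is roughly 120 µM dorsally and 70 µM ventrally. Taking h = 1 for illustration, 100 µM delivers about 45% and 60% of M. Both proposed bounds would be too high, by unequal amounts.

Therefore, fit M, EC50 and h for each region using separate slices given vehicle, 10, 30, 100, 300 and 1,000 µM, plus 3,000 µM dorsally. These EC50 estimates are provisional, so accept 1 − M only when the top two concentrations agree and M is tightly constrained. Also verify stable volleys and prevention by combined mGlu1 and mGlu5 blockade.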